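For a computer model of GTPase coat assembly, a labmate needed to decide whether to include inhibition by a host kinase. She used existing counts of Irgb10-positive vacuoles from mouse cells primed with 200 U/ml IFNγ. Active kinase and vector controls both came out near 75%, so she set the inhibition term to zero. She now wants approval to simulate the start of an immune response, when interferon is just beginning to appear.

Interferon controls the supply of Irgb10 and its partners, so the workload facing a kinase depends on the dose. An enzyme that makes little impression on a large pool could matter greatly when the pool is small, which is exactly the period she wants to simulate. Her counts also cannot supply a loading parameter, because thin and thick coats both score positive, and 75% may already be the ceiling. I would mark the term as unknown until she has the following measurements.

Her priority is a dose curve. She should expose control cells to 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours and quantify both total and vacuolar Irgb10. From this she should choose several points on the ascent, starting at the first reliably measurable one, and retain 200 U/ml. Every point needs active kinase, an inactive mutant and vector, with similar Irgb10 expression confirmed.

She should then replace tallies with fluorescence values, using vacuoles identified without the Irgb10 channel. A reasonable start is 20–40 per condition per experiment, imaged at a constant exposure below saturation and corrected for background. Distributions should accompany the positive fractions. The quantity to fit is 1 − (mean active intensity / mean control intensity), obtained for each dose and experiment, with confidence intervals across experiments.

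Two checks complete the work. A phosphospecific antibody, validated in Irgb10-deficient cells, could reveal modification despite normal loading. A known partial inhibitor, if available, would establish that the imaging detects intermediate losses.

If inhibition requires catalysis and wanes with stronger priming, the model needs a dose-dependent term. If intensity holds steady throughout the ascent, zero is defensible. She should fit her own measurements without assuming a mechanism, since the evidence for masking is slim and target excess has not been proved to cause it.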